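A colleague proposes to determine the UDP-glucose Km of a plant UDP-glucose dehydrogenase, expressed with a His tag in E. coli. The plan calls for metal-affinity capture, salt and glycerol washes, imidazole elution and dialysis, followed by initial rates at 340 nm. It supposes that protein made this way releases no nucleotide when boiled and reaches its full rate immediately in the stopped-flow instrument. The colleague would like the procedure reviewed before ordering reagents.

The point to examine is whether the protein arrives with an inhibitor attached. The human enzyme made in E. coli carries UDP-4-keto-xylose through ordinary purification, which gives it a lag and about doubles its apparent Km for UDP-glucose. It is therefore washed on the column by default with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2. Bench experience suggests that nematode and lamprey versions carry the inhibitor too, which is a reason to check any other homolog.

This plan already covers both checks. Boiling would free a bound nucleotide, and stopped flow would expose a lag. An enzyme that shows neither has nothing to strip, so there is no reason to add borate or to explore its tolerance of pH 9.2.

The routine procedure can stand. In these steps, phosphate means 50 mM Na/K phosphate, pH 7.8, and each wash runs to baseline.

1. Load the clarified lysate onto the metal-affinity column.
2. Wash with phosphate containing 300 mM NaCl and 5 mM imidazole to remove weakly bound proteins.
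3. Wash with phosphate containing 1 M NaCl.
4. Wash with phosphate containing 10% glycerol.
5. Elute with phosphate containing 300 mM imidazole.
6. Dialyze to remove the imidazole, check purity by SDS-PAGE, and measure the concentration using the plant protein's own extinction coefficient.
7. Prepare replicate reactions with saturating NAD+ and a UDP-glucose series that brackets the expected Km, keeping pH and temperature fixed. Include a blank without enzyme.
8. Record the initial slopes at 340 nm and subtract the blank.
9. Fit rate against UDP-glucose concentration, inspect the residuals, and report the Km with its uncertainty and the assay conditions.

I recommend approving the plan as written and ordering the reagents for the conventional purification.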